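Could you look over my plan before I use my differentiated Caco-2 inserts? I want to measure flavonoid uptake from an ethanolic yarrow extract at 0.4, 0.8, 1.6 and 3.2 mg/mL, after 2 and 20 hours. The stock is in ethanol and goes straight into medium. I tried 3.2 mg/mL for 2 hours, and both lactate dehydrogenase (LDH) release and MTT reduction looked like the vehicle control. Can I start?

Test your lower doses first. Harmful hydrophobic constituents may precipitate at 3.2 mg/mL, and doses four to eight times lower could still damage membranes.

1. Prepare seven twofold dilutions in ethanol. Add equal volumes to medium to give 0.05 to 3.2 mg/mL, and run them together with vehicle and full-lysis controls.
2. Read cell-free mixtures at 370 nm before and after a brief, slow spin. Percentage loss is 100 × (before − after) / before. A loss that rises with dose indicates precipitation, and removing the pellet will not make that dose trustworthy.
3. Measure LDH at both times, since longer exposure can lower the damaging dose severalfold. Percentage release is 100 × (treated − vehicle) / (lysis − vehicle).
4. Reading upward, accept only tested doses below the first that exceeds 10%. Distrust any later recovery, and go lower if 0.05 fails.
5. Run MTT on the same washed monolayers, but let leakage decide, because leaking cells can still reduce MTT.
6. Add extract to lysate to check for assay suppression, and recheck LDH during uptake.

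Evidence for this reversal is narrow and its mechanism unproven. Your series will show whether yarrow does it.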